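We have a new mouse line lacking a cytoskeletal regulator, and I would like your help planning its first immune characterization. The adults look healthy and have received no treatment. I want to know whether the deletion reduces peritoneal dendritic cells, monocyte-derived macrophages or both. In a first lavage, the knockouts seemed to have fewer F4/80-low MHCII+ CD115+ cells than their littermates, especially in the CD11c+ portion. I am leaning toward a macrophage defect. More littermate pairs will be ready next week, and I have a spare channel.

Use that channel for intracellular RELMα, and divide the CD115+ CD11c+ cells with it before naming the defect. In normal resting mice, this population combines monocyte-derived macrophages with apparent conventional dendritic cells (cDCs). Losing cDCs could therefore look like losing macrophages. CD64 cannot tell them apart here, and CD206 gives an incomplete answer.

1. Keep the lavage cold to protect CD115. Stain for viability, CD45, lineage (CD3, CD19, Ly6G and Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115.
2. Fix, permeabilize and stain for RELMα. Take a fluorescence-minus-one control through the same steps to place the gate. These cells cannot be used for live sorting.
3. Select live CD45+ lineage-negative singlets. Set aside F4/80-high macrophages and Ly6C+ MHCII− monocytes, then display CD115 against CD11c for F4/80-low MHCII+ cells.
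4. Score CD115− CD11c+ cells as cDCs, including those lacking CD11b. Score CD115+ CD11c− cells as macrophages regardless of RELMα.
5. In every mouse, obtain the double-positive number D and its RELMα+ proportion p. Add pD to macrophages and (1 − p)D to cDCs, then compare genotypes.
6. Confirm that monocytes and CD115− cDCs are essentially RELMα-negative, and use CD115+ CD11c− cells as your positive reference.
7. Inspect Ly6C in the RELMα− double-positives, treating any positive cells as probably monocyte-derived. Report CD115− CD11c− cells separately, since they may reflect CD115 loss or contamination.
8. If RELMα is indistinct, calculate the totals with D given entirely to one lineage and then the other. Claim only what holds across that range.

This approach has a thin evidence base, and the negative fraction may not be pure cDCs. Your deletion could also alter the marker, because type 2 cytokines induce RELMα and inflammation brings in monocytes lacking it. Revalidate in the knockout, ideally by testing each fraction's dependence on CCR2 or Flt3L.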